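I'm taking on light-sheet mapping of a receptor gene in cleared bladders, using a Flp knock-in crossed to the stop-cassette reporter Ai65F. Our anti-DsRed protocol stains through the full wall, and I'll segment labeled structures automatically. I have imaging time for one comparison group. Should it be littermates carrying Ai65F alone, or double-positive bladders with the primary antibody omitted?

Antibody penetration is the usual worry, but our staining reaches through the wall.

I'm less sure about treating "stopped" as "absent". A disabled component can keep enough function to satisfy a sensitive assay, as when an overproduced, badly damaged enzyme still makes the trace of biotin that bacteria need to grow. Here the antibody would amplify any protein from the unrecombined reporter. Omitting it would just make that signal look specific, and I'd map structures unrelated to my gene.

Ai65F can produce genuine tdTomato in bladder, gut and tracheal vessels without Flp, for unknown reasons, and I suspect clearing will preserve it. I'll choose the littermates, matching copy number, clearing, staining and exposure. Vessels remain probable background unless they prove Flp-dependent, and shared label stays off the map. Because the cross can also miss most expressing cells in some tissues, I'll call nothing negative without checking transcripts.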